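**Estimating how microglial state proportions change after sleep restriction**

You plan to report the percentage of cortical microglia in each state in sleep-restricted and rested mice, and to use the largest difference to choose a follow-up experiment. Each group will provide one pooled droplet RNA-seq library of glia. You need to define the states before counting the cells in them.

**What can go wrong.** The percentages depend on the cluster boundaries. Cmss1 and Cdk8 can be higher in one library across glial types and distort those boundaries, so that a state appears to expand with treatment. Standard mitochondrial, ribosomal, sex and dissociation lists omit both genes, and ambient RNA correction may leave the shift in place.

**What to do.** After selecting microglial variable features, remove your usual exclusions along with Cmss1 and Cdk8. No preliminary test is needed. Also remove Gm42418 and Malat1, which can add unwanted variation. Leave the count matrix intact, then run PCA, cluster and calculate percentages.

**If states still follow library.** Compare the libraries within each major cell type, and list genes moving the same way in all of them, starting above an absolute log2 fold change of 1. Try dropping unrelated hits first. Preserve coordinated programs, such as interferon genes, which may be real.

**What to report.** With one library per group, sleep is confounded with animals and preparation. Present the percentages as descriptive, and require replicate libraries before linking either gene to sleep loss.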